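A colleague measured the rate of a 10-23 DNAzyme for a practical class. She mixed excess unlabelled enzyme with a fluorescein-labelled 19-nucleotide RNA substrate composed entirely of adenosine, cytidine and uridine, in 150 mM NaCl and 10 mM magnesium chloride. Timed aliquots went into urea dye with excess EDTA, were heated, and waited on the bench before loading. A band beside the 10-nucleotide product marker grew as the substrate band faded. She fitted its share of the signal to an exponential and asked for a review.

Her reading of the gel is sound. Salty samples that cool in urea can give a false product band when the detected strand is rich in guanine, since such strands may fold tightly and run ahead of their true length. Here the only labelled strand contains no guanine, so it cannot form that structure. The enzyme does contain guanines, but it is invisible in the fluorescein scan. Excess EDTA stopped the reaction, and there is no need to desalt the aliquots or repeat the experiment.

She should finish the analysis as planned. For each lane, she should subtract background and divide the product signal by the sum of product and remaining substrate. Fitting those fractions to F(t) = A(1 − exp(−kt)) gives the plateau A and the observed single-turnover rate constant k. The usual checks apply: early points should define the rise, late points should approach the plateau, and residuals should show no trend.

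She can then report the rate with its uncertainty, along with the temperature, pH and concentrations used.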